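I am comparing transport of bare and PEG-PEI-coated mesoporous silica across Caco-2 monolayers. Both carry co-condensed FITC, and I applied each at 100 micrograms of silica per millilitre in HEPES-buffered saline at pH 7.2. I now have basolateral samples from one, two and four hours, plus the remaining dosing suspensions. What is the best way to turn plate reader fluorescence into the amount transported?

Equal amounts of these particles need not fluoresce equally: adsorbed PEG-PEI can dim them about 5- to 20-fold, despite making them positive. Direct readings could therefore understate coated transport. Evidence for that range is thin, so compare your suspensions at equal silica concentration.

Prepare standards from each dosing suspension in your saline. Dissolve samples and standards by adding NaOH to 1 M and rocking overnight, then read at 490 nm excitation and 520 nm emission. Multiply (signal − blank)/slope by the basolateral volume, using each formulation's slope. Small signals may be leaked dye.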